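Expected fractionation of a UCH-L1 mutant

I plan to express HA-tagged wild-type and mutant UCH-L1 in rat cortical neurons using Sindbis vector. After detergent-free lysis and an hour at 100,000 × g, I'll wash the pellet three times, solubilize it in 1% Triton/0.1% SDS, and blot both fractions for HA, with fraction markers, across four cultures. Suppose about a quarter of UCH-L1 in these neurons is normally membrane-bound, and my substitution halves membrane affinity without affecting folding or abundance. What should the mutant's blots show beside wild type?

With a quarter of wild-type protein on membranes, the bound-to-free ratio is 1:3. If binding sites are in excess, halving affinity changes that to 1:6. The membrane share then falls from 25% to about 14%, while the soluble share rises from 75% to about 86%.

Sindbis expression is strong, so the tagged protein could saturate a limited set of sites, lowering the bound fraction of both constructs and narrowing their difference. However, native UCH-L1 is already very abundant in neurons, so expression would have to add substantially to a large pool, and the sites would also have to be nearly full. Nothing given points to such limited capacity. The small HA tag is shared by both constructs and is unlikely to erase a difference between them. A wild-type HA pellet share near a quarter would support both assumptions.

The three washes could also release bound protein, perhaps more from the weaker-binding mutant. This would matter if dissociation were appreciable during washing, but a wild-type pool that survives this preparation is fairly stably attached. Any extra loss would tend to enlarge the difference in the expected direction. Conversely, the washes should leave too little free cytosol to conceal it, which the soluble marker will check.

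The mutant should therefore show a clearly weaker but still detectable membrane HA band, roughly 55–60% of wild type, at the same molecular weight. Its soluble band should be only about 15% stronger and may look unchanged by eye. Total HA signal and fraction markers should match between constructs. The most informative figure is pellet HA divided by pellet plus soluble HA, corrected for the proportion of each fraction loaded, which should be about 14% against 25%.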